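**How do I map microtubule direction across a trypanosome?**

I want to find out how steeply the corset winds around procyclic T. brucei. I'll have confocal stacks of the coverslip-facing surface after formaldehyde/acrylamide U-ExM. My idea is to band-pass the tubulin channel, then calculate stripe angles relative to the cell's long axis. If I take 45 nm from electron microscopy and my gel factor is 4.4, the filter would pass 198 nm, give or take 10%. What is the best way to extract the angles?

**Best answer**

Change the filter first, because every angle depends on it. In this preparation, lateral corset spacing near the coverslip is about a quarter wider than the EM value times the gel factor. With your figures, that is roughly 250 nm, outside your passband of 178–218 nm. You would discard the main microtubule signal, and since narrowly filtered noise also looks striped, you could still get a convincing map. Checking cell length or axoneme diameter won't expose the problem, as both follow the gel.

1. Measure the factor of the gel you image. Acquire stacks with 100 nm z-steps and pixels of 50–100 nm, preferably the fine end for this spacing.
2. Choose about ten patches where the corset lies parallel to the image plane, and average-project each.
3. Fourier-transform them and inspect each full spectrum, with no period limits applied. Select the strongest band of periodic signal. This step matters most, so use the band you see, even if it differs from my rough 250 nm.
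4. Calculate the period as 1/f, where f is the band's spatial frequency.
5. Inverse-transform the band and, separately, everything outside it. The first image should contain most of the microtubule pattern and the second should not.
6. Build a ring-shaped filter around that band, wide enough to cover its variation among patches, and apply it to the flat regions of your cells.
7. In small tiles, find the direction of the Fourier peak. The microtubules run at 90° to it. Subtract the direction of the local cell axis to get the winding angle.

Leave the spacing in expanded units. Converting it to a native distance would take an independent reference for the corset, and your angle calculation doesn't need that. Publish the maps made with the measured passband, and list that band, the expanded period and the gel factor in the legend.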